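What does leaving out a reagent actually control for?

Beetle larvae lacking a digestive enzyme survive better when fed a replacement. However, boiled enzyme also helps, probably as nourishment, so comparison with vehicle exaggerates the value of catalysis.

Mast cells in marrow cultures take up antibodies regardless of specificity. A cytometry control omitting those antibodies misses this, and the cells are misclassified. Both controls remove the material together with its special property.

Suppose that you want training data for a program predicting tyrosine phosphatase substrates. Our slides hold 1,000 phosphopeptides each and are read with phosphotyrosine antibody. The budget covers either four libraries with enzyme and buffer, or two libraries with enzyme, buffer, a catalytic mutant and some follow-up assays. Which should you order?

Buffer is another control by omission, so anything the added material does will count as catalysis. Enzyme stuck to a spot, like antibody stuck to a mast cell, could falsify its label, teaching the program binding preferences.

Order two libraries. Dimming need not mean dephosphorylation, and sparse, unexplained evidence shows that inactive enzyme can produce the longer hit list.

1. Run mutant and active enzyme at equal concentrations.
2. Investigate shared hits, since a mutant, unlike boiled protein, may trap substrates.
3. Locate retained protein with an antibody against the enzyme.
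4. Check soluble hits for product by HPLC, alongside a random non-hit and a known substrate, before labelling any as substrates.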